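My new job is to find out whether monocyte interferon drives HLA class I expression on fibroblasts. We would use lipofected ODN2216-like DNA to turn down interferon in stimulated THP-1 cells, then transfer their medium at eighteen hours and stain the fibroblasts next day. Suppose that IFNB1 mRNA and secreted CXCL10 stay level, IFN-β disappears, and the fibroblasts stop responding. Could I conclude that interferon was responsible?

That argument needs the treatment to remove just one thing, and my evidence for this would be that one other thing remained. But when a shared production process fails, a few outputs may be spared. If I happen to watch one of those, widespread loss looks like precise removal.

Here the shared process is translation. G-rich DNA of this type can shut it down broadly in monocytes and reduce their viability, while CXCL10 mRNA actually moves onto heavier polysomes. The transferred medium could therefore lack many proteins, and contain material from dying cells. I would be crediting interferon with an effect that any of those changes might explain.

So no: preserved CXCL10 wouldn't show that the producers were otherwise normal. Interferon protein vanishing while its message persists means that I need to examine translation before using this DNA as a selective tool. I'll compare it with an equal mass of a version whose terminal guanines are thymines, include untreated cells, and count viable cells. Eight hours after transfection, I'll add 100 µg/ml cycloheximide and separate lysates on 10–50% sucrose. The absorbance trace will test for global polysome loss, and RT-qPCR on four equally spiked fractions will show whether CXCL10 stays heavily loaded while IFNB1 loses ribosomes.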